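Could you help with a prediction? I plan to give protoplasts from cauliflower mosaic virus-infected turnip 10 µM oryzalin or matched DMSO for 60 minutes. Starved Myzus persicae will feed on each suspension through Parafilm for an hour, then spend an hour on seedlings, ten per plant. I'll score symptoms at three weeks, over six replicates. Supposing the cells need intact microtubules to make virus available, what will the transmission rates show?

I start from the fact that membrane feeding was developed for artificial diets and virus preparations. It relies on aphids probing willingly and on the liquid leaving their stylets able to retain virus. Here the liquid also contains a drug, so could oryzalin lower transmission through the aphids themselves?

It would have to impair probing or retention substantially within about two hours. Oryzalin is strongly selective for plant over animal tubulin, so that seems unlikely at 10 µM. The virus also attaches to the stylet cuticle through its P2 helper protein, without needing aphid microtubules. Adding oryzalin to a cell-free mixture of virions, P2 and P3 would check this directly.

I also need the protoplasts to stay intact, since aphids acquire virus by puncturing living cells. An hour of oryzalin should dismantle most microtubules while killing few cells, which a viability stain can confirm.

I therefore expect clearly fewer symptomatic seedlings with oryzalin than with DMSO, because P2 and virions can no longer redistribute onto microtubules for ready uptake. Transmission probably won't reach zero, since some microtubules and accessible virus may remain, and ten aphids give each plant several chances of infection.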